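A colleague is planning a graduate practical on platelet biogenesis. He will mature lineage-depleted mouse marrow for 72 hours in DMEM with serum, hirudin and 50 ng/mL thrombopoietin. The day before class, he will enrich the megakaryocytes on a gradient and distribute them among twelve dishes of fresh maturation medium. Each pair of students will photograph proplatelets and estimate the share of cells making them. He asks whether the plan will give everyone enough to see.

The students' counts will come from those mature megakaryocytes that start extending between plating and class, while the rest stay round. For at least some mouse marrow cultures, that group is larger after a day without serum, even when hirudin is also left out. Filling the class dishes with maturation medium could therefore give students fewer examples.

His first 72 hours should stay as written. The change to try is plating into serum-free medium directly after the gradient. Success has been uneven across laboratories, so he should build a comparison into his rehearsals. On three independent preparations, he should plate half the cells with serum and hirudin and half with neither, keeping thrombopoietin and cell density alike. At 24 hours, he should count both proplatelet-bearing and total live megakaryocytes. A larger share is no help to students if it only means that round cells have died.

I recommend serum-free class dishes if rehearsals give more proplatelet-bearing cells, a larger share and acceptable survival. Otherwise, he should teach with his existing recipe.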